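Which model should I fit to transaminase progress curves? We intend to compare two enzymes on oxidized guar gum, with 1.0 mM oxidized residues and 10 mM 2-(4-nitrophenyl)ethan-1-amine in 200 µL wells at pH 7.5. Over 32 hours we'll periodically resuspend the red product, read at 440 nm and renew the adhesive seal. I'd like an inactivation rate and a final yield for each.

Best answer. Any fit will assume that your signal stays proportional to everything made so far, and yours comes from an insoluble material. Such material turns a well cloudy, which spoils that proportionality, and it can lodge on surfaces that are later thrown away.

Your suspension will be only semi-quantitative, with no established direction of error. On top of that, red deposit lost with each seal would flatten the late curve. A model could report that flattening as enzyme inactivation, together with too small a yield.

Fix the measurement first by shaking the plate upside down under optically clear adhesive PCR film, at 37 °C and 600 rpm. The precipitate then accumulates on the adhesive as a transparent coating. Take a baseline before the first inversion, and make all later readings with the plate upright and that same film attached, averaging nine positions per well.

Treat 0.1–1.0 mM pyruvate standards identically, let them react for about 24 hours, and fit a line. Subtract its intercept from each blank-corrected absorbance and divide by its slope. Those concentrations, up to 1.0 mM, are the values to put into your kinetic model.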